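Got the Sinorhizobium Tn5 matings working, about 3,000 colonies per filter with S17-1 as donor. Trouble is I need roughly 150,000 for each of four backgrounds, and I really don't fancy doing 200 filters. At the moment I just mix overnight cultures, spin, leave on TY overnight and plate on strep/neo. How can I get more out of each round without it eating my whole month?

I'd switch to a log-phase donor and replace the filters with large plate matings. Overnight S17-1 cultures usually transfer less well, and spinning without washing can carry antibiotic into the mating.

Subculture the donor to an OD600 of about 0.5 and use late-log Sinorhizobium. Wash both gently twice in antibiotic-free TY. On one background, compare donor to recipient ratios of 1:3, 1:1 and 3:1 against your current method, overnight at 30 °C. Plate dilutions on your usual strep/neo, with each parent alone as a control. If diluted samples give disproportionately more colonies, you've also been losing mutants to overloaded plates. Choose by total mutants per filter and be wary of piling on more donor, since standard suicide vectors lack the entry exclusion that limits repeat mating, and a large excess may kill recipients.

Then scale the winner by area, keeping cells per square centimetre the same. A thick suspension spread on a dry 90 mm TY plate covers roughly ten 25 mm filters, so even with no improvement, five or six plates per background should get you there. If spreading lowers the yield, use many 50 µl spots directly on the agar. Avoid extending the mating, as the extra colonies will increasingly be siblings.

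Scrape each background into its own tube, freeze aliquots in 15% glycerol, and titre a thawed one, since the backgrounds may differ. You can then plate whenever it suits you, at about 15,000 colonies per 245 mm square dish, or ten dishes each, harvesting before they turn mucoid and merge. Expect about two weeks overall.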